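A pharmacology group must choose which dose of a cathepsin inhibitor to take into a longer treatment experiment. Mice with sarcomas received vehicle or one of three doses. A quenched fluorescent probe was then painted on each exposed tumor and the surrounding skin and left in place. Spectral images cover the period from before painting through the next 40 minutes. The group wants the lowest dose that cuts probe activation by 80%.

A quick calculation could understate inhibition and select too high a dose. Intact probe glows, so a one-dye fit reports activation a plus a contribution c. With equal c, apparent inhibition is (a_vehicle − a_dose)/(a_vehicle + c).

To separate c, measure intact probe on freshly painted skin and activated probe on vehicle tumor at its peak, subtracting autofluorescence from both. Fit both spectra nonnegatively alongside tissue and stage, then calculate 1 − a_dose/a_vehicle from baseline-corrected activated weights. Distinct spectra are not guaranteed, so check that their normalized difference exceeds replicate variation.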